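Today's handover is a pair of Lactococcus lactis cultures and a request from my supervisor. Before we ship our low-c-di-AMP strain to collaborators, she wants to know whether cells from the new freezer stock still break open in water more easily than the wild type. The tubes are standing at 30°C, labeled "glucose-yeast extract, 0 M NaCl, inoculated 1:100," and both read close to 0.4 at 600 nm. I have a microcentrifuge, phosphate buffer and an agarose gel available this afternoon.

What I need is a test in which a fragile cell will actually break. Otherwise I might discard a good stock in the belief that it has reverted. That risk arises when the cells have just grown in glucose-M17, heart infusion or salt-supplemented broth, any of which can keep this kind of mutant intact in water. Rinsing does not remove the effect, perhaps because turgor is set during growth, although that explanation is unproven.

These labels say glucose-yeast extract with no NaCl, and the inoculum was small. That is the condition I would have chosen, so I will carry on with the tubes I was given.

First, I will let each culture reach an OD600 of roughly 0.5 and collect 1.5 mL at 12,000 × g for 3 minutes.

Next come two washes, each ending in a 1-minute spin. The first uses 0.1 M K2HPO4 adjusted to pH 6.5 with phosphoric acid, plus 10 mM MgSO4. The second uses the same buffer at one-tenth strength. I will hold on to both washes until I have seen the gel.

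Then I will take the pellets up in 100 µL of pure water and have them spinning within a minute, at 17,000 × g for 3 minutes. Finally, I will run 20 µL of each supernatant side by side.

Brighter genomic DNA and rRNA from the mutant will mean that the stock has kept its phenotype. This is a qualitative answer, which is all she asked for. If both lanes are empty, I will look for nucleic acid in the washes, then test an older vial and another medium before blaming the stock. Few mutants have been characterized this way, so our own earlier stock is the best reference.

I will also write the growth medium on the shipping sheet so that the recipients can reproduce the check.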